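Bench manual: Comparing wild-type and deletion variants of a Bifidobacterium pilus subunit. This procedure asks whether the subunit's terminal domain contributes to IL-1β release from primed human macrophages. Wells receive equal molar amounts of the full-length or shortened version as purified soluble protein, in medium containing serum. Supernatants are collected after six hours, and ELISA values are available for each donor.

Equal input can mislead when whole mutant and parent bacteria are compared, because macrophages may ingest different numbers, particularly after opsonization. Those experiments need uptake measurements, backed by a verified block or matched loads. Here the wells receive purified soluble protein, so there is no bacterial load to differ. Compare release directly.

1. Confirm concentration, integrity, and low endotoxin in both preparations, so that differences reflect the domain.
2. Check that each donor's cells received both versions and a buffer control, because responsiveness and background vary between people.
3. Use readings within the ELISA's standard curve, since a saturated assay hides differences.
4. Average technical replicates, because donors are the independent units.
5. Subtract the shortened version's value from the full-length value for each donor, and report the mean difference with its confidence interval to show size and precision.

Lower release with the shortened protein supports a role for the domain. Similar release above background, with a narrow interval, means no detectable contribution at this concentration. No bacterial counts or phagocytosis controls are needed.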